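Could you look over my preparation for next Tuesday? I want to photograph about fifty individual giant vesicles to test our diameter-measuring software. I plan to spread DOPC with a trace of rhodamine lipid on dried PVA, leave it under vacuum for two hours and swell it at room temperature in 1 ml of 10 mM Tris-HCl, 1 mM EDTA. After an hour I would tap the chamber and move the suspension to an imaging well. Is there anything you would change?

I would keep it as it is. The harvest needs special care in buffers containing 150 mM NaCl, where DOPC grows on PVA as crowded, attached hemispheres. Tapping brings those off in clumps, so they need gentle pipetting instead.

Your buffer is dilute Tris and EDTA with no added NaCl. In it, DOPC forms separate, closed spheres that a tap frees individually, which is just what your software needs. Swell for the hour, tap gently, transfer with a cut tip to a well coated with beta-casein, and take your pictures.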